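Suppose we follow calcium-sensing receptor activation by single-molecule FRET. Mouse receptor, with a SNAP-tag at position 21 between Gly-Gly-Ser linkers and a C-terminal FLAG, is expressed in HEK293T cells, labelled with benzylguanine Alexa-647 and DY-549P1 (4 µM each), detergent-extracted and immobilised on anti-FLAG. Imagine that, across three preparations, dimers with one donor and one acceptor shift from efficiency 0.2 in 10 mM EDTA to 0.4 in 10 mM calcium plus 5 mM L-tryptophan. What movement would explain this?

Your dyes report the separation between the two SNAP-tags, so I would first ask whether those tags distort activation. Each is about 20 kDa, but position 21 is at the start of the mature protein, outside the ligand cleft and on flexible linkers. A modest change in calcium sensitivity is possible, but it would take a large one to matter with 10 mM calcium plus tryptophan. A blocked receptor would hardly give this reproducible shift.

Detergent and anti-FLAG capture could alter the transmembrane equilibrium, but the anchor is far from the disulfide-linked extracellular domains, and both conditions share that handling. EDTA removes activating divalent ions as intended. Neither it nor these ligands should alter the dyes enough to double the efficiency, and tryptophan quenches cyanines only weakly.

The likeliest movement is the activating rearrangement of the Venus flytrap domains. The clefts close around the ligands and the protomers reorient, bringing their N-terminal tags closer together. Going from 0.2 to 0.4 means about a 15% shorter distance, or roughly 1 nm for a Förster radius of 5 to 6 nm. That approach is what you measure, while cleft closure is the structural interpretation.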